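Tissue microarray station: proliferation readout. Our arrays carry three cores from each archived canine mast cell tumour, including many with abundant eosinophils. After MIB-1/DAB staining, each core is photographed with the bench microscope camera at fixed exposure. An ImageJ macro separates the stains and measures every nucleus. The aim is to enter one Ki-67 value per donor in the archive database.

1. Sort nuclei by DAB intensity. Granulocytes often acquire a faint nonspecific tint, so accepting everything brown can exaggerate both percentage and density.

2. Calibrate on eosinophil-rich cores. Choose a strong cutoff that rejects visible granulocytes yet keeps distinctly labelled tumour nuclei.

3. Divide each donor's strong count by the tumour area of their cores in mm². Enter this value, which appears less affected by inflammation.

4. Store the remaining counts, because some dividing tumour cells stain lightly.

5. Verify overlays by eye and flag heavily inflamed cores, since darkness alone cannot establish cell identity.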